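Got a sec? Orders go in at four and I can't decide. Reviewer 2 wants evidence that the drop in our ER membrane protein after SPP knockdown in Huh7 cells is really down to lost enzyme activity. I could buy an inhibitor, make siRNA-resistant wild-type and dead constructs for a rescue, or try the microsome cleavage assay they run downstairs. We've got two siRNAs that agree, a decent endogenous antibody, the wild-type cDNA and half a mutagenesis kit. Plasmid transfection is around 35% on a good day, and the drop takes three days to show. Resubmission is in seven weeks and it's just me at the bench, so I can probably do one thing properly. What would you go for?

Buy the inhibitor. Your two siRNAs already argue against off-target effects, and it tests activity in every cell, whereas rescue at 35% transfection could be ambiguous.

1. Order (Z-LL)2-ketone, plus an XBP1u construct as a positive control if you can't borrow one.
2. Pilot 1, 5, 10 and 25 µM against matched DMSO for 72 hours, refreshing daily and checking viability.
3. Run three independent repeats at the lowest dose that stabilises XBP1u, alongside the knockdown.

It also inhibits some SPP-like proteases and might displace a bound partner, so present it as support alongside the siRNA data. If SPP is blocked but your protein hasn't dropped by week two, switch to rescue in stable pools with resistant wild type, D265A and a PAL-motif mutant, checking binding by co-immunoprecipitation. D265A alone could mislead, because catalytic aspartates may also bind and protect an uncleaved partner. If the PAL mutant rescues without cleaving XBP1u, proteolysis isn't required. Add those primers today. Skip the microsomes, which test cleavage rather than explain the drop.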